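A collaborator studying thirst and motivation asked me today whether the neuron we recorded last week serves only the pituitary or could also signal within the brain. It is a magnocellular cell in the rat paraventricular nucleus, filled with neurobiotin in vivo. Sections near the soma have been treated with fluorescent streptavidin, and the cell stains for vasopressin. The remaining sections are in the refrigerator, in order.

Ordinarily I would trace one axon and call the rest dendrites, but that could discard the very projection she is asking about. These cells can have two to four axon-like processes, sometimes sharing an origin.

First I will finish fluorescence imaging, including vesicular glutamate transporter 2 (vGluT2) on candidate axons. Streptavidin already occupies the tracer, so those sections need biotinylated peroxidase alone (1:100) overnight, complete avidin-biotin complex for an hour, then diaminobenzidine. I will otherwise treat sections alike to keep shrinkage even.

The crucial step is listing every process from the soma and proximal dendrites at 100×, adjacent sections included, and following each to its end before naming it.

Main axons, possibly two, are beaded and arc laterally past the fornix toward the median eminence. Their branches are collaterals, however near the soma. Independent processes qualify as axon-like through vGluT2, long travel at constant diameter, or extensive branching into thin beaded strings. Beads alone are insufficient, so short beaded processes on dendrites remain unclassified, in a separate color.

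Next I will search beside the third ventricle toward the suprachiasmatic nucleus, and in the preoptic area, amygdala and lateral habenula. I will screen alternate sections outward until label ends, then process those between, allowing for well over a millimeter rostrocaudally. If a fiber disappears at the stria medullaris, fornix or internal capsule, I will check along the tract and its targets, drawing any gap and calling the link inferred.

To establish ownership, I will distinguish continuous tubes from dots of endogenous biotin and photograph every origin through focus, since tracer can enter a contacting neuron's process.

Finally, I will report origins and branch points per class, with and without ambiguous processes. Filling is incomplete, so these are minimums, and finding no central fiber cannot exclude one. With sparse evidence and no confirmed initial segments, I will write "axon-like."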